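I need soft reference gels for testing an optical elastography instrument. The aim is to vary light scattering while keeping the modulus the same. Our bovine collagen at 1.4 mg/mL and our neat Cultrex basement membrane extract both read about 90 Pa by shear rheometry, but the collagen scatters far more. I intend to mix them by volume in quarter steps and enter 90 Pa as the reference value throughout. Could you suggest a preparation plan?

Give each mixture its own measured reference value, or you may mistake real softening for instrument error. Blending thins both networks, whose moduli fall faster than their concentrations, and extract may weaken fibril connectivity. The 25% extract sample may remain near 90 Pa, while the 50% and 75% samples will probably fall below both ingredients. Support for those exact positions is thin, so check them.

1. Record the final collagen concentrations of 1.05, 0.70 and 0.35 mg/mL.
2. Estimate dilution alone as G′ = 90(1−f)^a + 90f^b, with f the extract fraction. Fit the exponents from log-log dilution curves, or provisionally use two, which halves the modulus at the midpoint.
3. Using one extract lot, cure triplicates on the rheometer for 30 minutes at 37 °C and measure at 1 Hz and 1% strain. Values over the estimate suggest reinforcement, and values under it suggest interference.
4. Compare fibrils with buffer-diluted collagen by confocal reflection.
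5. If equal moduli are essential, try fixing final collagen with a stronger stock, then remeasure, since stiffening is possible.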